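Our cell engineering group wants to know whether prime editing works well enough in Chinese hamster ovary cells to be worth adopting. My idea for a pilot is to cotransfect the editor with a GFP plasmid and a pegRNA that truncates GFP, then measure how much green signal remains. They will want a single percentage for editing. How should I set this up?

I shouldn't equate lost signal with edited DNA. With plasmid reporters in HEK293T cells, a targeted nickase lacking reverse transcriptase gives modestly less protein than a non-targeted editor, with little change in mRNA. I can't assume hamster cells do the same, so my pilot has to check.

I'll test editor and nickase, each with the GFP pegRNA and a non-targeting pegRNA, using the same GFP-free backbone and equal DNA amounts. I'll start with a 48-hour harvest.

If only the targeted nickase dims, or it dims more than its non-targeted partner, targeting contributes. If both dim equally against the non-targeted editor, changing plasmids is the cause. If neither dims, I see no background here.

For the percentage, I need more than 50,000 amplicon reads, with efficiency equal to indel-free reads bearing the edit over all mapped reads. That denominator may include plasmids that were never expressed or edited, so fluorescence and sequence could disagree even with clean controls.

The group will get the sequenced percentage, with the GFP reduction listed separately.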